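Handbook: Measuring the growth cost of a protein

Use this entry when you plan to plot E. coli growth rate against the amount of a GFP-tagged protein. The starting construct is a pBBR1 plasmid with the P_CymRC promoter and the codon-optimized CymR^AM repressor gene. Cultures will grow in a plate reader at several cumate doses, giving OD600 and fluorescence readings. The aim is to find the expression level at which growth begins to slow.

1. Restore both Ser110 and Ala171 in the repressor, keeping the promoter and codon optimization. The evolved substitutions, S110G and A171V, raise uninduced expression and together compress the dose response. Left in place, they can put your lowest points beyond the onset of slowing. The revertant is tighter than even the canonical circuit.

2. Dose with 2.5 to 200 µM cumate dissolved in ethanol, and include ethanol alone. Match the ethanol volumes so that solvent does not vary with dose.

3. Grow an empty circuit and a circuit-free backbone, each with and without cumate. An empty circuit can itself alter physiology, as it modestly does in Burkholderia cenocepacia, so these controls separate such effects from the protein's cost.

4. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600), which corrects for medium and cell density. Take growth rate from the slope of ln(blank-corrected OD600) against time during exponential growth.

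5. Treat the uninduced revertant as a low-expression point, since it is not fully off. Plot growth against measured expression, and locate the onset of slowing relative to the matching empty-circuit control.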